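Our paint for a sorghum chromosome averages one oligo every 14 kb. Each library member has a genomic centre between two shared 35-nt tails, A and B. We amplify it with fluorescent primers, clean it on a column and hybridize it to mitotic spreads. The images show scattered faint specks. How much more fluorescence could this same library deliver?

Start with what reaches the chromosome. PCR makes one strand bearing A and B and another bearing their reverse complements, A′ and B′. Denatured chromosomal DNA offers a target for each, so four kinds of tail end up exposed.

Each strand brings one primer dye, and a secondary oligo labelled at both ends adds two. Thus, maximum dyes per strand = 1 + 2 × (tails occupied).

The obvious pair of secondaries, directed against A and B, gives one strand five dyes and leaves the other with one. The mean is three. Covering A′ and B′ too gives both strands five, so stopping at two sacrifices 40% of the theoretical signal.

Therefore, order all four sequences, omitting the 2 nt nearest the genomic centre, with the primers' fluorophore on both ends. Denature them with the probe and hybridize overnight at 37°C. Some may anneal to each other, but expect a net gain.

These counts are upper bounds, and experimental support is limited. Check your spreads with zero, two and four secondaries at one exposure.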